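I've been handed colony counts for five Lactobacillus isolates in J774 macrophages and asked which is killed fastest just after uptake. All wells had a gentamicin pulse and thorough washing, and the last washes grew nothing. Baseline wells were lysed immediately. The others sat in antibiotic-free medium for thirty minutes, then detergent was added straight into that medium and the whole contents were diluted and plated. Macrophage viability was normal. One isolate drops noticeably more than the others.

A lysate count can fall through live exit as well as killing, whenever departing bacteria meet gentamicin or are discarded with the medium. Normal host viability wouldn't exclude that, and I'd need to plate supernatant from a short drug-free window.

Here, though, the medium held no antibiotic and was plated together with the cells. Anything that left alive was still counted, so exit can't explain the drop. I'll divide each final count by its baseline, compare replicates, and rank the isolates by net survival as usual.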